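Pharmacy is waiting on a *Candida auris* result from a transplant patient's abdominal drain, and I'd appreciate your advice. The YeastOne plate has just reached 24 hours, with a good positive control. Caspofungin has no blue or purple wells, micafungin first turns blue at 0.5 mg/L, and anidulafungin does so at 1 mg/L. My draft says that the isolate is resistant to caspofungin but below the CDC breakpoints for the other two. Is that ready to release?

Pink shows that cells are metabolizing, which they can do even while their growth is inhibited. Wild types and *FKS1* mutants can both fill a caspofungin row with it, so revise your draft in three steps.

1. Examine that row now with a magnifying mirror. The MIC is the lowest concentration where the deposit is about half that of the drug-free control, whatever the color. Report above 8 mg/L only if you find no such well, and document the endpoint.
2. Keep your color readings for micafungin and anidulafungin, since growth readings can understate resistance to them.
3. Request *FKS1* sequencing or confirmatory testing, because both exceed the 0.25 mg/L screening value. Do this even if caspofungin rereads low. Mutants often sit below the tentative 4 mg/L breakpoint.

Tell pharmacy that echinocandin resistance is suspected and awaits confirmation. The screen and the off-label growth endpoint have limited support and no outcome data. Unless you have validated them against sequenced isolates, mark the result provisional and obtain reference microdilution.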